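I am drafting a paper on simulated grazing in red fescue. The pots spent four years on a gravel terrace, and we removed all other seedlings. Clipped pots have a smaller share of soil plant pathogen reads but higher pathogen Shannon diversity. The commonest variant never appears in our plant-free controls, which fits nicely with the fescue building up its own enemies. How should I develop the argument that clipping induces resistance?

Find out what that variant infects before you write about resistance. Four years outdoors gives moss ample time to settle despite weeding, and moss parasites such as Eocronartium are labelled plant pathogens too. Your controls leave the host open, because fescue also provides shade and shelter for other organisms.

First, divide the variant's clipped-minus-unclipped difference in mean relative abundance by the same difference for the guild. Do likewise for the other taxa, then verify the main contributors' identities and host records.

Next, repeat both models without the commonest variant, and again without any specialists on other plants. Present those effect sizes beside the originals. Your two findings may be one event, since reducing a dominant fungus raises evenness.

If fescue pathogens carry the response, that variant included, resistance deserves a test. If both effects leave with a moss specialist, report that fungus's response and make no claim about pressure on fescue.

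The moss account rests on little direct evidence, so compare the variant with moss cover in old photographs and examine moss and fescue tissues separately.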